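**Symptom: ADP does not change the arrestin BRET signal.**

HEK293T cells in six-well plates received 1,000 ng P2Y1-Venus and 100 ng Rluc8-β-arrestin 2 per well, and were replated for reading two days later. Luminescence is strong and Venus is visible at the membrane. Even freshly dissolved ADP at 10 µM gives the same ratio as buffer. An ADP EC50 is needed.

The usual remedy is to add still more acceptor-tagged receptor, but with P2Y1 that works against you. Spontaneously active receptors recruit arrestin in the buffer wells too, and enough of them can erase the ADP response.

**Fix:** Go down in receptor, and go a long way.

1. Keep arrestin at 100 ng. Screen 1, 3, 10, 30, 100, 300 and 1,000 ng receptor plasmid, equalising DNA with empty vector. Include donor-only cells.
2. Treat separate wells from each transfection with buffer, 10 µM ADP or 1–10 µM of the inverse agonist MRS2500 for 15 minutes.
3. Divide acceptor by donor emission, then subtract the buffer ratio from each ligand ratio.
4. Reject levels where buffer reads far above donor-only, MRS2500 lowers the signal and ADP does little.
5. Run the EC50 curve at the level with the greatest repeatable ADP increase. Expect this to be among the lower amounts.

**Check:** Donor counts should hold steady while the baseline falls with receptor dose. If the baseline was never elevated, look for another cause.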